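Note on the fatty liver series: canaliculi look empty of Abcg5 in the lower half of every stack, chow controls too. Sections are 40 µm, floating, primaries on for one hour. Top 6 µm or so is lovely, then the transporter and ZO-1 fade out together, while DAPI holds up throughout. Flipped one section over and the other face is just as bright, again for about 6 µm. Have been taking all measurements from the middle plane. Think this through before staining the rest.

This looks like poor antibody penetration. Both faces stain and DAPI holds up, so an hour probably only gets the primaries about 6 µm in. My middle-plane measurements are unusable, chow included.

- I'll remeasure existing stacks 2 to 5 µm below the surface, at matched depth.
- I'll pilot chow and fatty sections with primaries for 48 to 72 hours at 4 °C, rocking in 0.3% Triton, then long washes and overnight secondaries, since those must penetrate too.
- I'll stain the rest only once Abcg5 and ZO-1 are roughly level through the depth in both groups, checking that Triton hasn't weakened surface Abcg5.

If the centre stays dim, I'll cut 8 to 10 µm sections, which is simpler anyway unless I need 3D.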